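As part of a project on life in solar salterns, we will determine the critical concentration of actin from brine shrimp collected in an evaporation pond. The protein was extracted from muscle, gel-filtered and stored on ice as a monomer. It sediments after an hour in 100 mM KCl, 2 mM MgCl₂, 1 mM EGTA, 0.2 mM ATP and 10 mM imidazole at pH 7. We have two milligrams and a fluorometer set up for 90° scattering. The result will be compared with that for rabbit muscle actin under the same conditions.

The standard first choice is to polymerize a dilution series and read its scattering with no additives, and that is appropriate here. This approach can fail for a haloarchaeal actin in molar KCl, which may pellet yet give no signal until a crowding agent such as PEG 8000 is supplied. Despite the shrimp's habitat, our protein is a conventional animal actin assembling in 100 mM KCl. Such actins form long filaments that scatter well. We will therefore leave out PEG, which could shift the value we want.

1. We will clarify both monomer stocks by ultracentrifugation and measure their concentrations against storage buffer. All buffers will be filtered to remove dust.
2. We will add polymerization salts to a 5 µM sample at 25 °C and follow it at 90° and 315 nm. A severalfold rise is expected, and we will use its plateau to fix the detector settings.
3. We will prepare twelve concentrations of each actin from 0.025 to 5 µM in triplicate, using the sedimentation buffer. Spacing will be closest at the low end, because conventional actin usually begins assembling at around 0.1 to 0.2 µM.
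4. Samples will be diluted from polymerized stock, to avoid slow nucleation, and equilibrated overnight at 25 °C with protein-free blanks.
5. We will read every sample, then reread a subset near the threshold two hours later. Incubation will be extended if the values drift.
6. After blank subtraction, we will fit I = b + m·max(0, C − Cc). Here I is intensity, b is the baseline, m is the slope, C is total actin and Cc is the critical concentration. We will add dilutions if fewer than three points fall below the breakpoint.
7. We will cross-check each estimate against the x-intercept of pelleted versus total actin, and report apparent values for both species with confidence intervals, buffer and temperature.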